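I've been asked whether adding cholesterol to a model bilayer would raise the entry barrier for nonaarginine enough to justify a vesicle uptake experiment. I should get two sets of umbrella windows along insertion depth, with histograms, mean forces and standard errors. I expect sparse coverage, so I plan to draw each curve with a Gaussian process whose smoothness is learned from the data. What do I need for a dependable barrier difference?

Above all, I must make the noise something the fit learns. For each membrane I'll sample four quantities together: length scale, amplitude, one histogram noise and one mean-force noise. Plugging in the supplied standard errors is tempting, but learning the kernel that way collapses its length scale for this peptide and gives around sixfold more profile error. I could mistake that distortion for a cholesterol effect.

I'll use a squared exponential kernel, put the two unknown variances on the covariance diagonal, and marginalize the window offsets. My sampling target will be the leave-one-out score plus log priors. I'll start with broad normals on the log parameters, so that noise can rise well past the standard errors.

Once four No-U-Turn chains have converged, I'll check that the length scale has one mode and isn't far below the window spacing. Then I'll draw a curve from each conditional fit and subtract barrier heights between membranes. Since these intervals still tend to be too narrow, I'll recommend the experiment only if the increase clears zero comfortably.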